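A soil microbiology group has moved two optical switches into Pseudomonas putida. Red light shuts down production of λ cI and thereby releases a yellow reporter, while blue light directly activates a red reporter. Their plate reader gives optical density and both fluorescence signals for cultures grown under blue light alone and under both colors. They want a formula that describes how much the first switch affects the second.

Start from what the cells make. Without red light they make much cI and little yellow protein, and with red light they make the reverse.

Let P be the red reporter's background-corrected fluorescence per OD. As a simple model, write P = A × S × B. Here A is expression at the fixed blue intensity without interference, S is the fraction remaining after cI-associated suppression, and B is the fraction remaining after yellow reporter burden.

With the yellow output off, B is about one, so P(off) ≈ A × S. With it on, S is about one, so P(on) ≈ A × B. Dividing gives R = P(on)/P(off) ≈ B/S.

The usual burden argument silently sets S to one and therefore cannot explain R above one. Such a value suggests suppression in the apparently idle state. R below one suggests burden, while R near one could mean cancellation.

The expectation of suppression comes from one E. coli strain, so check it in Pseudomonas using the same red sensor without its inverter. If the red dependence disappears, the inverter is implicated, although the mechanism remains open and burden is not matched.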